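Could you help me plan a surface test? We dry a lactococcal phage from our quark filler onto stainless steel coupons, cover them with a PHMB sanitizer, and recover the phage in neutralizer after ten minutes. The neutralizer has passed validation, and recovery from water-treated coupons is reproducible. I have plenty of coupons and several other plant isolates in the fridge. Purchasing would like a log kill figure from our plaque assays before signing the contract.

The natural first move is to convert one countable plate into log kill. However, PHMB can clump intact phages, and each clump gives just one plaque, so survivors get scored as dead. Your neutralizer validation cannot reveal this, because it never exposes phage to active product. You need comparisons across both time and dilution.

1. Load coupons from a stock of at least 10⁷ PFU/mL containing 1% whey, using enough to measure four logs after drying losses. Test water and several concentrations, including the label dose, in three independent trials.
2. Recover separate coupons before treatment and at 2, 10, 20 and 30 minutes, immediately diluting the sanitizer 50-fold in neutralizer. Keep mixing and holding identical.
3. Plate consecutive tenfold dilutions beyond the first expected blank, since dilution may separate clumps.
4. For each dilution, calculate PFU per coupon = plaques × recovery volume in mL ÷ (mL plated × dilution).
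5. Compare adjacent, equally plated dilutions. Of N total plaques, the weaker should hold about N/11, with standard deviation 0.29√N.
6. Look for rises over time that exceed the scatter among water coupons.

If counts dilute properly and never rebound, report log₁₀(control ÷ treated) as a PFU reduction, since stable clumps remain possible. If either check repeatedly fails, do not average or choose among plates. Report "not quantifiable, aggregation suspected," and give the highest well-supported value at or after ten minutes as minimum survival. That alone may show the product misses four logs.

Before claiming kill, request electron microscopy of treated and untreated phage. Intact clusters suggest aggregation, while empty heads and broken tails show destruction. Unchanged protein gels decide nothing. Test your other isolates too, as relatives can differ by several logs.

The evidence for clumping is limited and qualitative, and no dispersal treatment is validated, so let these checks show how your coupons behave.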